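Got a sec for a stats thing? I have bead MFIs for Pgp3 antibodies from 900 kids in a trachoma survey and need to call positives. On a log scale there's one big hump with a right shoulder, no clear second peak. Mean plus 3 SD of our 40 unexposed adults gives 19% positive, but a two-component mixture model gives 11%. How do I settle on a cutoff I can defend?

I'd anchor the cutoff to external reference samples if you can, because a shoulder alone doesn't identify two populations well. Run sera from PCR-positive children and unexposed children on your bead lot, then choose a threshold by ROC analysis at a prespecified specificity, say 98%. The CDC trachoma laboratory is a sensible place to ask about panels.

Neither current number is secure. Forty adults give an imprecise SD, and their background may differ from children's. Check that you calculated it on log MFI, since using skewed raw values often sets the cutoff too low. The mixture, meanwhile, may be fitting a skewed negative tail as a second population.

Your quickest check is to plot log MFI by year of age. A shoulder that grows with age supports real exposure, and the one-year-olds can help locate the negative peak. Exclude infants because of maternal antibody, and check that the shoulder isn't confined to particular plates.

Without a panel, I'd use the mixture, cutting at 50% posterior probability, provided the threshold survives bootstrapping and allowing a skewed negative component. Report the adult-based result as a sensitivity analysis, making clear that about 8% of children change classification. If the fit is unstable, lead with antibody levels by age and give prevalence under both cutoffs. Write down your rule before comparing villages or checking against programme thresholds.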